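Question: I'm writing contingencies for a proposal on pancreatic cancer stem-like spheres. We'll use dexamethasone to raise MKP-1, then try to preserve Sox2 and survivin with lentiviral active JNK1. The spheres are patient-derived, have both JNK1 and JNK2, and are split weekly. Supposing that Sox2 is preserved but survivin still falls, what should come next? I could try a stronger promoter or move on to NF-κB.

Best answer: Both options overlook a mismatch in coverage, since several sister kinases go down and only one comes back. If sisters have different duties, more of one is no reliable substitute for another, and its failure cannot clear the family.

Your missing sister is JNK2. Survivin seems to rely mainly on it in this cell type, so its inhibition probably explains the drop, although the evidence is thin and lacks a JNK2 rescue. Moving to NF-κB could mean abandoning the right pathway.

Make a split in duties between isoforms your first contingency. Propose individual JNK1 and JNK2 knockdowns, with specificity confirmed and both markers on the same blot. The prediction is that Sox2 follows the first and survivin the second. Alongside, ask whether two different JNK inhibitors lower survivin by themselves, and whether silencing MKP-1 weakens its suppression by dexamethasone. You need these together, because MKP-1 also acts on ERK and p38. If they agree, express active JNK2 during treatment to test whether restoring that isoform keeps survivin up.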